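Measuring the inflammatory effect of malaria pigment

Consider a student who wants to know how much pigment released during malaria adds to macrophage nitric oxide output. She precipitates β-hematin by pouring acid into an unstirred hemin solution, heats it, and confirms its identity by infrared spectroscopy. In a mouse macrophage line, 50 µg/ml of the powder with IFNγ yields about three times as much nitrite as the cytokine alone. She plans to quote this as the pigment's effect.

Equal masses of chemically identical crystals need not be equally active. Her procedure favors aggregates of 0.06–0.14 µm crystallites, whereas parasite crystals span about 0.5–1 µm, and the identifying infrared bands appear in both. With parasite-sized synthetic crystals, she should expect nearer a doubling. Greater surface area probably explains the difference, but this is unproven, and scaling by size would greatly overcorrect.

The remedy begins with controlled growth. Gently stir 500 mg hemin in 100 ml degassed 0.1 M NaOH for 30 minutes. Continue stirring while bringing the pH to about 4 with propionic acid, added dropwise over 20 minutes. Anneal without stirring for 18 hours at 70°C. Give the solid three washes of three hours each in 0.1 M sodium bicarbonate, with water between them, followed by three methanol and water cycles. Dry it under vacuum over phosphorus pentoxide.

Each batch must then pass two tests or be remade. Scanning electron micrographs must show uniform crystals of 0.8–1.0 µm. The Cu Kα (031) and (131) reflections should have full widths at half maximum near 0.3°, taking instrumental broadening into account; nanocrystals give about 0.8°. Diffraction alone would let oversized crystals through.

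Assay old and validated batches together at 5, 25 and 50 µg/ml, with and without 100 U/ml IFNγ. Enhancement equals 24-hour nitrite with both stimuli divided by nitrite with IFNγ only. Wells containing only crystals should stay at baseline. The threefold and twofold expectations derive from a single mouse line. The ranking is mixed in mouse liver and may differ in human cells.

None of this shows that she overestimated natural pigment, which bears lipids and can exceed acid-precipitated hemozoin in activity. Support for that observation is narrow, with crystal size unrecorded. To answer her original question, she must test validated crystals and natural pigment side by side at equal heme doses.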